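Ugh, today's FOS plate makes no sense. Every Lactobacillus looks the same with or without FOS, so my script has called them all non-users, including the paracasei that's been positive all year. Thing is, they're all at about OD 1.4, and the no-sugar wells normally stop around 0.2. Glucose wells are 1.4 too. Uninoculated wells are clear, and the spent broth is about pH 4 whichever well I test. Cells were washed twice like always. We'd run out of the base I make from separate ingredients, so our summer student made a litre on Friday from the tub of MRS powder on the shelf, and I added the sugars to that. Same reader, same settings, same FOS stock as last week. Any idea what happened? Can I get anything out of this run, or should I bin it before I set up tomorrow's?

The MRS powder is almost certainly the culprit. Standard MRS contains 20 g/L glucose, so even your no-sugar wells had plenty, which explains OD 1.4 and pH 4 throughout. The tub's label should confirm it.

Bin the FOS calls and log the run as invalid. It shows only that the strains grow well.

For tomorrow:

- Make your usual base from separate ingredients today, or use MRS explicitly sold without glucose.
- Include the paracasei, expecting about 0.2 without sugar and clear growth on FOS. If there's time, check this overnight.
- Have the script reject runs with no-sugar wells above about 0.4.

Relabel Friday's litre as containing glucose and keep it for precultures, and show the student the difference, as it's an easy mistake.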